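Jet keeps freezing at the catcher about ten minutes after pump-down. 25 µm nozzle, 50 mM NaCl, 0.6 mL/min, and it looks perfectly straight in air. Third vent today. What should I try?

Most likely the jet or its spray is touching a catcher rim that has cooled by evaporation, and ice then grows back upstream. Heat the tip, starting around 40–60 °C, and measure close to the orifice, since it can be much colder than the body. Move the catcher to about 2–3 mm from the nozzle so that it takes the jet before breakup.

Straight in air doesn't guarantee centered in vacuum, because mounts shift during pump-down. Pump slowly with the jet running, and realign while viewing from two directions.

Film the next attempt and log the tip temperature. Ice starting on one side suggests alignment, while steady cooling beforehand suggests too little heat. Liquid welling out of the opening means poor drainage, which is plausible because ten minutes gives 6 mL, enough to fill a line. In that case, use a shorter, wider, warmed drain running downhill to a bottle kept just above freezing and pumped to roughly 10 mbar. If the jet twitches first, degas and filter the solution.

If it still freezes and you don't need the sample back, use a liquid nitrogen trap well downstream. Before venting again, try backing the catcher away with the heat up and the flow running, as a small plug may clear.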